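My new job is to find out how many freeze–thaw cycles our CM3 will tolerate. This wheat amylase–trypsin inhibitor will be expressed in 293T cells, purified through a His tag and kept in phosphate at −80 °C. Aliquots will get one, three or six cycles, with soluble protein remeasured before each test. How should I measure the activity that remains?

Losses to the tube wall are the obvious worry, but remeasuring the protein lets me dose every sample equally.

I'm less comfortable about taking a function from a family name. What a natural preparation does is no guarantee of what one component will do when another organism makes it. Native CM3 sits in a mixed tetramer, and mine will lack those partners. That may matter, as may the tag, glycosylation or folding. If I reach for amylase or trypsin, even my unfrozen sample will probably look dead, and I'll have nothing to divide by.

Both activities are reportedly absent from human-cell CM3, as they are from Pichia-made 0.19, CM1 and CM3. The target with some support for my material is α-glucosidase, so I'll validate that before freezing anything. I'll give a fresh dilution series 10–15 minutes at 37 °C with yeast α-glucosidase, add p-nitrophenyl-α-D-glucopyranoside at or below its Km, and read at 405 nm for 20 minutes. Acarbose should inhibit and a mock purification should not, with imidazole removed throughout. If fresh CM3 gives a dose response, I'll report activity remaining as 100 × IC50(fresh) / IC50(thawed).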